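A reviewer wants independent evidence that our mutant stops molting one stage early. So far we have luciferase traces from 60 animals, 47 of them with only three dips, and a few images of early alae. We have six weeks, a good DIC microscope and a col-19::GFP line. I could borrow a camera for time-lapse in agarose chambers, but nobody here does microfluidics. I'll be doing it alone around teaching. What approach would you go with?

I'd follow individual animals on agar and score them by DIC and col-19::GFP. Chambers could eat your six weeks, so keep them for a reviewer who insists on continuous imaging.

First recheck the 47 traces. A steep rise replacing the fourth dip can mean an attempted molt with failed pharyngeal shedding, which agar may not reproduce. If you see that, rerun and examine heads and vulvas of animals from those wells by DIC.

Start crossing in the reporter now, allowing two weeks, and practise on the unmarked strain. Then single 15 mutants and 15 controls per run, for three runs at 20 °C, timing the third molt for a teaching-free day.

Confirm that molt by shed cuticle, then score alae and GFP, using gonad development as an independent stage marker. Recover the animals and check hourly across the controls' fourth molt, and again next morning. Early adult markers alone won't prove that molting stopped, so the key result is healthy, fertile mutants that never shed again. Your traces suggest roughly a fifth will molt four times, though agar and liquid can differ.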